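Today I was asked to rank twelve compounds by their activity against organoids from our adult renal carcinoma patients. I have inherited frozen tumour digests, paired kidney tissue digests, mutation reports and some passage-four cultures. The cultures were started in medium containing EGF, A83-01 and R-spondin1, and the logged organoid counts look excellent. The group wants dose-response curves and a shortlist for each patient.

My rankings will describe whichever cells fill the wells, and good counts don't tell me that those are cancer cells. A83-01 and R-spondin1 promote normal kidney organoids, while these tumours generally do without them. I could end up ranking drugs against healthy epithelium.

I'll first compare the cultures with their parent tumours, checking VHL allele fraction and 3p loss in the clear cell cases. Where those signals have faded, I'll restart from frozen digest with EGF but without the other two factors. Dropping EGF is tempting because VHL loss induces EGFR ligands, but most renal tumours still need it supplied.

Since genotype can't settle the recipe, I'll seed matched tumour and kidney cells equally into full medium and each single-factor omission. Two weeks later, I'll divide every count by that sample's full-medium count. I want omissions that spare the tumour and cost the kidney, and I'll test them together across passages.

Protection in mixed cultures is only inferred, so I'll verify tumour identity again just before dosing.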